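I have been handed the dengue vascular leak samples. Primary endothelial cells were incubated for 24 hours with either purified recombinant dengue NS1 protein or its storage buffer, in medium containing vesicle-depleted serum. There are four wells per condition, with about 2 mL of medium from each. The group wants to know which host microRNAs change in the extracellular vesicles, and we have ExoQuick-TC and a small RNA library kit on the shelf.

My first question is whether the polymer will bring down some other RNA-filled particle in just one group. That happens with flavivirus-infected cultures, where virions land in the pellet, use up reads and may bring host RNA of their own. With scarce medium of that kind, I would pilot an hour at 56°C with RNase A already present, followed by a spin, so that the fragile virions opened and their RNA was digested before precipitation.

These cells received only a purified protein. There is no dengue genome in the wells and nothing that could assemble a virion. Heating would have no virus to remove, and it might cost me some cargo. Ordinary precipitation is right, and I will do it as follows.

1. I will take equal volumes from all eight wells and handle them in one batch, so that processing day cannot pass for an NS1 effect.
2. I will spin at 3,000 × g for 15 minutes and move the supernatants to clean tubes, leaving cells and debris behind.
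3. I will mix in one volume of ExoQuick-TC per five volumes of medium and leave the tubes at 4°C overnight. A tube of unused medium will go alongside to show what the serum contributes.
4. I will collect the pellets at 1,500 × g for 30 minutes and draw off all the liquid.
5. I will reserve a little material for electron microscopy and for CD9 and CD63 blots, then lyse the rest in guanidinium reagent and extract the RNA.
6. I will prepare the libraries together and compare NS1 with buffer, correcting for multiple testing.

In the write-up, I will call the material a mixed vesicle preparation, since the polymer does not yield pure exosomes. I can start the precipitation this afternoon.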